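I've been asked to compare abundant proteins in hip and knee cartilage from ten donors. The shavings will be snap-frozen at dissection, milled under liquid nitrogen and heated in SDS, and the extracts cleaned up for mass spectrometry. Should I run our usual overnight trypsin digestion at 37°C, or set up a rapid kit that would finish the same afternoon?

A warm night in enzyme gives me pause, because living material adjusts to its treatment, and the adjustment gets measured as biology. Chondrocytes released overnight from fresh cartilage pile up stress proteins such as HMOX1. If I were isolating them, I'd first fix the tissue in 0.1% paraformaldehyde for 2 hours at 4°C, since hurrying wouldn't stop them reacting.

But that response takes working cells. Mine will have been frozen, shattered and denatured before they meet any enzyme. The trypsin acts on a protein extract, which can't sense or synthesise anything. The kit therefore offers no truer picture of the joint, and fixative has nothing to stop. I'll digest overnight as usual.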